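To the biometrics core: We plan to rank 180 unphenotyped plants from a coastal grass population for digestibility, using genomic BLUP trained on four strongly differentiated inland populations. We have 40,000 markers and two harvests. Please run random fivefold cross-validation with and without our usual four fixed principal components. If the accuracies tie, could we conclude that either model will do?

Reply: Your test predicts members of groups that the model has already seen, whereas your application predicts a new group. Models can agree on familiar ground and diverge beyond it, because a poorly determined slope does little harm until it is extended.

Here every random fold leaves all four inland populations in training. The coastal plants may spread along a component on which the inland ones barely vary, and its fixed slope is not shrunk. That is probably why fixed components, though often harmless, occasionally ruin the ranking within a new population. A tie could therefore reassure you about a model that picks the wrong plants. A fixed population factor is no safe substitute, as it tends to cost some accuracy too.

So a tie would show equivalence only within the sampled populations. We suggest making the intercept the sole fixed effect, with one relationship matrix covering inland and coastal plants. Since laboratories report mixed results, let us check by withholding each inland population entirely and correlating predictions with phenotypes inside it. Look at the worst loss as well as the average, and keep the components only if they give consistent gains.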